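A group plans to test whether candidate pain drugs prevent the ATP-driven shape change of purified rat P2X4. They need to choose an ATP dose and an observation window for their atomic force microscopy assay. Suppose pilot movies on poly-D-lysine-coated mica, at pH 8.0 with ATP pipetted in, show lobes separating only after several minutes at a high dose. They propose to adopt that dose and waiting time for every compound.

**1. Do the pilot movies justify those assay settings?**

No. In this preparation P2X4 can look slow and insensitive, although it changes shape within seconds in other conditions. It also responds faster, and to less ATP, in supported bilayers at pH 7.4. The coating may hinder movement or attract ATP, or pH and delivery may account for much of the difference. Whatever the cause, the pilot's dose and delay cannot be taken as properties of the channel. An unnecessarily high ATP dose could mask a competitive inhibitor, and an already slow control makes a drug-induced delay hard to interpret.

**2. How should the group establish the drug-free response?**

They should incubate uncoated mica in 1 M KCl and 10 mM Tris-HCl, pH 8.0, at room temperature for 30 minutes. The channel is then adsorbed and imaged in 25 mM Tris-HCl, pH 7.4, with 137 mM NaCl and 2.7 mM KCl, omitting calcium so that the lobes part widely. After adding 200 µM caged ATP and filming a baseline, they should uncage with UV without interrupting the scan. A UV-only control tests for effects of the light. The response comes within seconds, at the cost of many particles moving.

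**3. How should they score the movies and move on to the compounds?**

Blur can be handled by scanning at two frames per second and averaging ten similarly oriented particles per time point. They should also examine single particles and averages with no symmetry applied. Enforcing symmetry or selecting only lobed particles can overstate the response, and selection could hide inhibition by discarding the very channels that a drug has blocked.

The group should set its observation window from this new time course, then compare each compound with its vehicle control using the same surface, buffer, uncaging and scoring rules.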